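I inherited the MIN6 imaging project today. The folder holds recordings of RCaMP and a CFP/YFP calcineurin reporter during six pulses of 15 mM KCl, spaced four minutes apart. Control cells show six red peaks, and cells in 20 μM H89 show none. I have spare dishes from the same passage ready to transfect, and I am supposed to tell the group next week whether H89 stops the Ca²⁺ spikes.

I cannot tell yet, because RCaMP's roughly micromolar Kd could hide small spikes. I will transfect the spare dishes with RCaMP plus YC-Nano50, whose Kd is about 50 nM, omitting the calcineurin reporter because it shares CFP and YFP. They will get identical pulses with and without H89, kept present through every wash. Once both indicators follow the control pulses, I will count reversible, pulse-locked yellow/cyan rises exceeding buffer-only responses. If only YC-Nano50 responds under H89, I will report persisting spikes in parallel cells, without claiming that their size is unchanged.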